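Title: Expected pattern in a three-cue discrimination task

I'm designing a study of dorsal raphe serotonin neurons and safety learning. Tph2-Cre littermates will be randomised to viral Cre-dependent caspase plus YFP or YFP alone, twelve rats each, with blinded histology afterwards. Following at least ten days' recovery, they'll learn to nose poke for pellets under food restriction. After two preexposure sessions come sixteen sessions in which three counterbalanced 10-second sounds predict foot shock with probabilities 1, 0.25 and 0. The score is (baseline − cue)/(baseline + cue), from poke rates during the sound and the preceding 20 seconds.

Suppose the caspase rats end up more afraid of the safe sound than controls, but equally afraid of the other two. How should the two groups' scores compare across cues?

Let's put ourselves in the box with a hungry, well-trained rat. It is poking steadily for pellets when a sound begins. If that sound always predicts shock, it nearly stops, so we get baseline divided by baseline, a score near 1. If it treats the sound as safe, it carries on at the same rate and scores near 0. The uncertain sound usually produces something in between, often more suppression than a one-in-four chance might suggest. Higher scores therefore mean more fear.

Now we take a rat missing its dorsal raphe serotonin neurons. Those cells stay absent throughout training, and the animal might be more active or differently motivated by food. Could that create the difference? If it drops from 40 pokes a minute to 20, we get 0.33, and if it drops from 20 to 10, we still get 0.33. The ratio cancels a general change in pace, becoming unreliable mainly when the rat barely pokes during the 20-second baseline, which we would see in the raw rates. A less hungry rat might also abandon poking more readily, but we would expect that to show during the uncertain sound too. With that response unchanged, motivation is a poor explanation for a selective effect.

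So we expect controls to score highest for certain shock, intermediate for uncertain shock and near zero for safety. The caspase rats should match them on the probability 1 and 0.25 sounds but score higher on the probability 0 sound. On the board, the two lines overlap at danger and uncertainty, then separate at safety, with the caspase line above. That is a group-by-cue interaction, with smaller gaps between the safe sound and each threat sound in the caspase rats, consistent with impaired safety discrimination.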